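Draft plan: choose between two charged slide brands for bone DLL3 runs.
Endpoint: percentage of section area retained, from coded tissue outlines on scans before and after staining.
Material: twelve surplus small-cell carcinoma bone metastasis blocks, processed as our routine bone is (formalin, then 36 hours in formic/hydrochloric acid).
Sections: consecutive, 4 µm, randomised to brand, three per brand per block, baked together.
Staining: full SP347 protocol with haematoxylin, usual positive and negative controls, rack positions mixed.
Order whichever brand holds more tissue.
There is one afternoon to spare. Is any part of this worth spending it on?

The tissue starts in blocks processed just as your routine bone is, so it should bring the same adhesion problems to the slide. Thirty-six hours in formic and hydrochloric acid could well weaken DLL3 staining, and that would matter if you were validating expression scores. Here you are measuring area, and haematoxylin will show retained tissue whether or not the epitope survives. Gentler decalcification would only make the test less representative.

At the microtome, blocks will differ in bone content and sections in quality. Consecutive sections randomised within each block spread those differences across both brands, and three per brand soften the effect of an occasional bad cut. Anything torn away before mounting is absent from the first scan, so it will not be charged to the slide as staining loss. Baking everything together removes another source of imbalance.

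During staining, tissue can stay put, fold over or wash away, with heated retrieval the likeliest point of failure. You are using the full SP347 protocol, so the sections face the real stress, and mixed rack positions prevent one harsh position from penalising one brand. Folding and detachment both reduce the outlined area, which is appropriate because both cost you readable tissue. A stray fragment might reattach, but is unlikely to shift a comparison across 72 slides.

Finally, outlines on unstained and stained scans may differ a little simply through contrast. That should affect both brands similarly, and coding keeps preference out of the tracing. Total area does not distinguish tumour from bone, but neighbouring sections have nearly the same composition, and overall retention is a sensible basis for this purchase. Your usual controls will flag a failed run. Twelve paired blocks might miss a tiny advantage, though choosing wrongly between near equals would cost little.

None of this needs the spare afternoon. Run the comparison as written and order the brand that holds more tissue.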